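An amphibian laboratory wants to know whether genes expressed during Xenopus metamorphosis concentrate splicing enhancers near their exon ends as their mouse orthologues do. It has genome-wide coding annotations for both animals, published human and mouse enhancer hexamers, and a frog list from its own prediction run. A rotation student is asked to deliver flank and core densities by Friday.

**What could a quick scan with each animal's own list get wrong?**

It could present a difference between two predictions as a difference between two animals. If the frog list favours codons that are scarce near boundaries, enrichment will look weak or reversed even where real enhancers are plentiful. Dividing by the core cannot help, because the bias itself changes with position. The largely C-rich zebrafish RESCUE-ESE list has this kind of mismatch. Whether the frog list does must be checked.

**How should the student test the lists beforehand?**

Divide each into shared and species-specific motifs, and compare their base composition with coding sequence and verified enhancers, many of which are rich in A and poor in C.

Next, obtain evidence that needs no motifs. Trim internal exons to complete codons and cut them in half so nothing counts twice. Treat the twofold and fourfold blocks of leucine, arginine and serine separately, making 23 groups. At each end, regress group frequency on distance over codons 2 to 34. A negative slope means boundary preference.

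Count each group's codons in every frame of the hexamers. Draw random sets at genomic codon frequencies and compute (observed − expected) / standard deviation. Rank-correlate these scores with the slopes, expecting roughly −0.5 from a good mammalian list. Finally, correlate frog slopes with mouse slopes. Matching slopes, unusual composition and a positive score correlation together point to a faulty list.

**What should be delivered if the frog list fails?**

Retest the shared motifs and the human list against both animals' slopes, then scan both animals with each set that passes. Report matches divided by hexamer windows for each flank against the core, and distrust differences that depend on the list. Synonymous shuffling is only a conservative extra test, since it discards signal carried by amino acid choice. List the suspect motifs separately, as some could be real. Agreement with trends does not prove function, and if frog trends themselves differ, mammalian motifs should not be borrowed.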